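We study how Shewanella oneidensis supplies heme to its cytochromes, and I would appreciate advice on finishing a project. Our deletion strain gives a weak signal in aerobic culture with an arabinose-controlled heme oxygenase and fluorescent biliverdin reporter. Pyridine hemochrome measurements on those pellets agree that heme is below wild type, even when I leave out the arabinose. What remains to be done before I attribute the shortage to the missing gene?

Your signal arises when the oxygenase cuts heme open and the resulting biliverdin binds the fluorescent protein. Each reading therefore costs the cell heme. Omitting arabinose may leave some enzyme, and the two strains may compensate for it differently. Since all your pellets contained the construct, the deletion by itself could still lower heme, raise it or do nothing.

I would proceed as follows.

1. Culture each genotype with empty vector, uninduced reporter and induced reporter, in biological replicates. Keep aeration, medium, heme supply and harvest time alike.
2. Assay heme per unit biomass and divide mutant by wild type within each condition. Only the empty-vector ratio belongs to the gene alone.
3. Subtract the log of that ratio from the log of each reporter ratio. A confidence interval excluding zero indicates dependence on the construct.
4. Blot uninduced cells for tagged oxygenase. A band shows leakage, though it does not prove the cause.
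5. Confirm the empty-vector result by porphyrin fluorescence, subtracting an unheated blank. If it contradicts the hemochrome result, leave the direction unresolved.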